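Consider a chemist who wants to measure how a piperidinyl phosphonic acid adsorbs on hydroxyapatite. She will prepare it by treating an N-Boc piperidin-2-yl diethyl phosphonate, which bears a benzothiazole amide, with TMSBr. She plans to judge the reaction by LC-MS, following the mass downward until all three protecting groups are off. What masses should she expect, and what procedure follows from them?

Each LC-MS peak reflects the net mass that a molecule has lost or gained. Removing Boc subtracts 100, and replacing each ester ethyl with hydrogen subtracts 28. A precursor of mass M therefore gives the target at M − 156 and the monoethyl ester at M − 128.

Now add one fact from bench experience: this one-pot deprotection also brings N-alkylation. A fully deprotected molecule with an ethyl on nitrogen weighs M − 156 + 28, which is again M − 128.

It follows that mass alone cannot separate an unfinished molecule from a spoiled one. Waiting converts only the ester into target, so the alkylation must be prevented from the outset.

The preventive recipe is empirical, and what each additive contributes is unknown. She should vacuum-dry the precursor with 3.5 equivalents of 3-mercaptopropyl silica for at least 30 minutes, then stir it for 5 minutes with dry acetonitrile and 6.0 equivalents of triethylamine. Only then should she add 5.0 equivalents of TMSBr, dropwise at 0 °C, and stir at room temperature for 12–48 hours to complete the deprotection.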